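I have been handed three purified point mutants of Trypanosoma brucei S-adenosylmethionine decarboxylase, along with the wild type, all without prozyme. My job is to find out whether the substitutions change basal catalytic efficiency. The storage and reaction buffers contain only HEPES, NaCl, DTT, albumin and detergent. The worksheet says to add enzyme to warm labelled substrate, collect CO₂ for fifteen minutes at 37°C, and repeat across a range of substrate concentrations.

My first thought is whether I need to allow an extra two hours. This enzyme seems to respond slowly to putrescine, even at millimolar levels, so a reaction started with untreated protein can understate stimulation. If I were measuring that response, I would keep both the putrescine tubes and their controls at 37°C for about two hours before adding substrate.

But neither buffer contains putrescine, and the question is about basal activity. There is no activation to wait for. The warm incubation reportedly leaves the basal rate unchanged anyway, so I will follow the worksheet.

The enzyme is weak without prozyme, so I will begin near 25 µM. I will start each vial with enzyme, seal it immediately with the trap in place, and stop it with acid. As usual, I will include enzyme-free blanks and make sure fifteen minutes falls within the linear range.

Then I will convert corrected counts to rates, fit v = kcat[E][S]/(Km + [S]) with substrate in excess over enzyme, and compare each mutant's kcat/Km with that of the wild type.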